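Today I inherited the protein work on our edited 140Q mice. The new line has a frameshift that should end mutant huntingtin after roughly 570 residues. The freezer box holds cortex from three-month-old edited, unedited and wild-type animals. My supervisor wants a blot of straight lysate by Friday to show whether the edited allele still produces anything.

I would instinctively pick 1C2 for so many glutamines, but it can overlook the short product at endogenous levels. I'll use mEM48, which reveals soluble and aggregated forms, and nitrocellulose, because the fragment may be lost on PVDF.

Despite that long reading frame, I should expect an exon 1-sized band around 50 kDa on my Tris-glycine gradient. Tris-acetate could put it around 100 kDa. I therefore need an exon 1 transgenic lane with a similar repeat. Since labs disagree about these conditions, I'll first test them on that control against wild type.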